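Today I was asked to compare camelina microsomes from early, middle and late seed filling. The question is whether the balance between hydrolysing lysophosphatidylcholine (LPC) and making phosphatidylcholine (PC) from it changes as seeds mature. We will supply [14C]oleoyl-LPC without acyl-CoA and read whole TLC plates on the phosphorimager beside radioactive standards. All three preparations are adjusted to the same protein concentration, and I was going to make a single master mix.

One mix would give equal doses, but the stages may hold different amounts of native LPC. A dose that suits one could swamp another and push its products from PC towards free fatty acid. I might mistake that for development.

So each stage gets its own measurement of endogenous LPC per tube, E, by TLC and methyl ester gas chromatography with an internal standard. I cannot simply borrow the safflower figure of about 14 nmol/mg. Each then receives a matching dose, A, and faint spots get a longer exposure. Little is known about where excess begins to matter, which justifies extra lanes at 0.5, 2 and 5 times E.

On the image I need a box around diacylglycerol, since new PC probably feeds it. I will resolve it with a second development in heptane/diethyl ether/acetic acid (70:30:1). Calibrated PC plus diacylglycerol gives T, fatty acid gives H, and I compare T/(T + H).

Each stage also needs its own diluted specific activity, S = stock × A/(A + E). Assuming even mixing, PC formed is roughly T/(2S).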